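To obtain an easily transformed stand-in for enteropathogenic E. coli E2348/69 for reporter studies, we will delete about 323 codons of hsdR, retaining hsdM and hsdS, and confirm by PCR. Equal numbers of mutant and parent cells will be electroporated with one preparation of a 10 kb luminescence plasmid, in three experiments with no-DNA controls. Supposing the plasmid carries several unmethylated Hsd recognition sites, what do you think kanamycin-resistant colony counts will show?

HsdR is required for cleavage by the type I system, so the parent will destroy most incoming plasmids carrying several unmethylated sites. The mutant will lose this restriction while HsdM and HsdS continue to methylate its DNA. Could the deletion also alter adherence or secretion? That is unlikely, since HsdR has no established role in either and methylation is preserved, and neither trait determines colony counts after electroporation. Equal cell numbers and a single plasmid preparation make the comparison fair. Expect blank no-DNA plates, few colonies from the parent, and many more kanamycin-resistant colonies from the mutant in all three experiments, by roughly one to several orders of magnitude.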